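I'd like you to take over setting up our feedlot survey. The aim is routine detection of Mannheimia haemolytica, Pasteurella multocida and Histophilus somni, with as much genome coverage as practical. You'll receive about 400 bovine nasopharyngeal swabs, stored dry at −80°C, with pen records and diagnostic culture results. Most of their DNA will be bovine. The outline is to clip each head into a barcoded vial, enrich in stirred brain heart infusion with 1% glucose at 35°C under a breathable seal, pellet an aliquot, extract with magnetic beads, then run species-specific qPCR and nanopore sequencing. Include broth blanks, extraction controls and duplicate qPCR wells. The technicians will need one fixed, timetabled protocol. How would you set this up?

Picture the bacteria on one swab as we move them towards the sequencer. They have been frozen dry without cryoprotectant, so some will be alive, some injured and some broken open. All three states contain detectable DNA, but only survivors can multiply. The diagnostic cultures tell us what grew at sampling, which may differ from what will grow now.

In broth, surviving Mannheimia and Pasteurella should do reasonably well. Histophilus is slower and, grown alone, prefers added carbon dioxide and supplements, though a swab in broth is a different environment. Since we get only one harvest, when is each target's share of the DNA highest? A minor species could still be multiplying after the total looks flat.

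Here we need measured results from testing the method, because principles do not predict the outcome. Enough Histophilus can survive dry freezing to grow in unsupplemented, aerated glucose broth, although why it manages is unknown. Mannheimia plateaus at around eight hours and total bacteria at around ten, but Histophilus and Pasteurella keep gaining until about fourteen. An early stop risks making both look like poor growers and leaving their genomes thinly covered.

I would keep the outline for all three targets and timetable fourteen hours: vials in at 19:00, pellets at 09:00, extraction and qPCR that day, and sequencing the next. Support for the exact hour is slim, so before the survey we would verify it with a separate qPCR curve for each species in its own culture-positive swabs, sampling at zero and two-hourly from eight to sixteen hours.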